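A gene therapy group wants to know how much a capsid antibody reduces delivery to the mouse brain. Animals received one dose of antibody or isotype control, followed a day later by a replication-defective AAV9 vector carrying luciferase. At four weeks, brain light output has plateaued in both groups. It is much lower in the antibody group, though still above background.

Most people would first take the ratio of brain signals, and here that is correct. Light equals background B plus a term roughly proportional to delivered vector. Subtracting B and dividing cancels the proportionality constant, so the fractional reduction is 1 − (treated − B)/(control − B).

Early scans mislead when replicating virus persists and rebounds as antibody wanes, which makes months of follow-up necessary. This vector cannot replicate, so the equation needs no regrowth term. Report the reduction with a confidence interval. Antibody effects vary across labs, so check yours against tissue vector copies.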